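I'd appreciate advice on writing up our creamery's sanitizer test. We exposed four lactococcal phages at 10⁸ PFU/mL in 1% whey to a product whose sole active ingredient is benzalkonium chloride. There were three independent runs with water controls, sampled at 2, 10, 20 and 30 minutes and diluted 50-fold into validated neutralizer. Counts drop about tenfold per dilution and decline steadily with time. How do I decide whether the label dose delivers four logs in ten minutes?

The ordinary calculation will serve you. Plaque loss exaggerates kill when a sanitizer clumps surviving phages so that several share one plaque. That is a concern with polymeric biguanide (PHMB), even after neutralizer validation, or whenever titers jump around between dilutions or sampling times. Your only active ingredient is benzalkonium chloride, and your counts are orderly in both respects, so go ahead.

1. For each phage and run, take the countable ten-minute plates and calculate PFU/mL as plaques × 50 ÷ (mL plated × dilution of the neutralized sample).
2. Subtract the log₁₀ treated titer from the log₁₀ titer of the matching water control.
3. Give the mean and standard deviation of the three reductions.
4. Where a sample produced no plaques, use the detection limit and state the reduction as greater than the resulting value. Plating 0.1 mL straight from the neutralizer gives a limit of 500 PFU/mL.

Compare each isolate with the four-log target separately, because related phages can differ widely in tolerance. Base the creamery's decision on the toughest one.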